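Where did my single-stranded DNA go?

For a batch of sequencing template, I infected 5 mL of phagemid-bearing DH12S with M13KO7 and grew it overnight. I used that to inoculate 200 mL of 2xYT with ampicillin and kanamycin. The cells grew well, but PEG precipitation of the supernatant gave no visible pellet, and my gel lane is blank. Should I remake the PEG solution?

The likelier culprit is expanding the infected starter. With this pairing, production scales with the cells originally infected, and dilution can eliminate it despite healthy growth. Grow all 200 mL to OD600 0.6 with ampicillin alone, then add about 3 × 10¹¹ pfu. Add kanamycin two hours later and shake overnight in that same volume. Infecting at 0.05–0.1 yields several-fold less, even with surplus helper. This does not hold in every lab, so dilute a small sample after infection and compare its particle DNA with the main flask's by electrophoresis.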